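A separation that measures one property will report two things as one whenever they match in that property.

Microbiologists meet this when counting plasmids on pulsed-field gels. A large DNA circle stays in the loading well until an enzyme opens it, and may then land on a linear plasmid of similar length. Two plasmids yield one band.

Chemists meet it when measuring arginine by anion-exchange chromatography. Unwashed glass vials add a peak, probably from their surface, at nearly arginine's position, and readings run high. In both cases the expected occupant conceals another.

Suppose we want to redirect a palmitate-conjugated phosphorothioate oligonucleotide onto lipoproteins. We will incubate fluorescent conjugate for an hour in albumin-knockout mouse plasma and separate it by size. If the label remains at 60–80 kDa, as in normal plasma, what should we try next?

Here too, one position has been given one name, which hides any second occupant. Albumin corresponds to the known plasmid or the arginine, and we might wrongly blame leftover albumin for the peak.

In fact, removing albumin need not move this conjugate. Though evidence is thin, histidine-rich glycoprotein is a plausible carrier, being albumin-sized and binding the oligonucleotide itself tightly. Unlike the vial contaminant, it comes with the sample.

Next, measure binding with and without palmitate to this protein, transferrin and lipoproteins. Rank them by concentration divided by dissociation constant. Selectively remove the leader and add it back, which should lower and restore the peak if it is the carrier.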